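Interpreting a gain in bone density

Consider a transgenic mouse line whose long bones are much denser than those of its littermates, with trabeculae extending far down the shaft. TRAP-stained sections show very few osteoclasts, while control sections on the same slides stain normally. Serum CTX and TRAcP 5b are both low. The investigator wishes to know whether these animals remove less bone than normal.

The markers can be taken at face value here, and they indicate reduced resorption. Serum is deceptive in dense skeletons that are rich in osteoclasts, where CTX can be high although each cell achieves little. Those lines require a direct resorption assay, since even TRAcP 5b may be distorted by faulty secretion. In this animal, osteoclasts are scarce. There is no large population of ineffective cells to inflate the signal, and histology independently agrees with both markers.

The analysis is therefore routine. Compare animals matched for age and sex, bled at the same hour under the same fasting conditions. Treat each mouse as one observation, and report the transgenic/control ratio for each marker with its confidence interval. Present osteoclast number per bone surface beside these values, and conclude that overall resorption is low, with a shortage of osteoclasts.

The next question is why the cells are missing. Culturing precursors with M-CSF and RANKL helps distinguish an inability to differentiate from inadequate signals in the animal. Any additional claim about formation needs its own evidence, such as calcein labeling.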